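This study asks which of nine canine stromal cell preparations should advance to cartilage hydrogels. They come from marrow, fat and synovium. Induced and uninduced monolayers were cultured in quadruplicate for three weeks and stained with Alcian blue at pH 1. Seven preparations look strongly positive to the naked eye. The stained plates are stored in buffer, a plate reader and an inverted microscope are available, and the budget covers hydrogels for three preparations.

The customary analysis would be to dissolve the dye, read its absorbance and subtract the uninduced value. However, induction can make the cells themselves stain without depositing matrix. That signal survives the subtraction and can put a poor cartilage producer near the top. Extraction would also erase the evidence.

We will therefore establish where the colour sits first. An observer unaware of sample identity will examine paired brightfield and phase contrast images through 10× and 20× objectives. Blue cell bodies with clear gaps will be recorded as intracellular, and blue spreading outside cells as extracellular. Other fields will be mixed or unstained, or unresolved if they contain dark aggregates without matrix at the rim.

Only extracellular and mixed fields earn credit. Preparations qualify when their share of such fields consistently exceeds that in untreated wells, and the excess sets a provisional order. Gaps within replicate variation will be ignored.

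Evidence for this screen is qualitative, so day 28 hydrogels will be checked for safranin O staining, type II collagen, unwanted type I collagen and mineral.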